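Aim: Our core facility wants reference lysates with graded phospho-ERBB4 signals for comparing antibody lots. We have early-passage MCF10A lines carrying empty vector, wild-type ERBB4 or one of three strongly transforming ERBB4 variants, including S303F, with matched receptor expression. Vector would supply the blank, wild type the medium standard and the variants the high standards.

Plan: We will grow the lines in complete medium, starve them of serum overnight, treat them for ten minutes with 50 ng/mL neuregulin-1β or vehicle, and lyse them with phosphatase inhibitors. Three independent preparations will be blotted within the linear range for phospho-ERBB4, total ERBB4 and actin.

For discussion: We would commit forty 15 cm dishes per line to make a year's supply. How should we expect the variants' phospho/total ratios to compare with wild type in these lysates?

Neuregulin at 50 ng/mL is about 6 nM if we use the EGF domain peptide, which should occupy most of the surface ERBB4. Ten minutes also puts us near the peak response. We would therefore be comparing the variants with wild type when wild type is already close to its ceiling.

That matters because a transforming variant need not have a higher ceiling. S303F lies in the extracellular dimerisation region and probably helps the receptor form active pairs, which abundant ligand does for wild type anyway. A modest advantage at low ligand, sustained over days, can transform cells yet barely show after a strong pulse. The other variants could raise catalytic activity, but each receptor has only so many tyrosines, and our expression is matched. The vehicle samples may separate better, though their signals could be too weak for high standards.

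Blotting in the linear range rules out detector saturation, and the inhibitors should preserve phosphorylation, but neither can restore a difference that has disappeared in the cells. MCF10A has little endogenous ERBB4, so vector should be a reasonable blank.

The scale is also more than we are likely to need. At one to two milligrams of protein per dish, forty dishes would give two to four thousand 20 µg lanes per line. We could spend two hundred dishes and find that four of our five stimulated lysates look much the same.

We should expect the stimulated variants to have phospho/total ratios close to wild type, probably within twofold and not reliably higher. We can be fairly confident that they will not form a dependable high tier, though an individual variant might stand out. We should instead use stimulated wild type as the high standard and mix it with vehicle-treated wild type to make the lower grades, keeping total receptor constant and vector as the blank. One small blot of that series should come before we grow the bulk batch.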